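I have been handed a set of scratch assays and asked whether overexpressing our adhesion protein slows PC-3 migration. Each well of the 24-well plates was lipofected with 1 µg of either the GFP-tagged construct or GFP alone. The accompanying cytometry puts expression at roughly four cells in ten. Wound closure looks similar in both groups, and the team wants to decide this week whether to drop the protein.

These closure rates come from mixed sheets in which nonexpressing cells dominate and could hide an effect. PC-3 senses incoming DNA, so that full microgram is probably suppressing expression while inducing interferon. About a tenth might make expressing cells the majority. Before judging the protein, I'll step both plasmids through 1, 0.5, 0.25, 0.1 and 0.05 µg, with lipid unchanged and no carrier. The benefit is unconfirmed for our constructs, so I'll check positivity, brightness and survival, then repeat the scratches at the lowest dose on the plateau.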